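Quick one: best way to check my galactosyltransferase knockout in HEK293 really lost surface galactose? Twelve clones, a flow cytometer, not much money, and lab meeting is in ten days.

Stain with fluorescein-labelled Erythrina cristagalli lectin (ECL), with and without sialidase. Assuming your target is B4GALT1, knockouts should bind less than parental cells. The sialidase matters because sialic acid hides galactose from ECL, so capped cells can look falsely negative.

Detach with EDTA and use about 200,000 cells per well. Treat half with broad-specificity sialidase, around 50 mU/mL for 30 to 60 minutes at 37 °C. Wash, stain with 5 µg/mL lectin for 30 minutes on ice in HBSS with calcium and 1% BSA, then wash twice and compare median fluorescence of live singlets. Include parental cells, unstained cells and a 200 mM lactose competition control to define background. Titrate on parental cells first, because excess lectin causes clumping.

If you can afford a second lectin, get GSL-II, which binds the newly exposed GlcNAc and should rise as ECL falls. If you actually targeted C1GALT1, use VVA instead, which should rise, and PNA after sialidase, which should fall.

Expect some residual ECL binding even in true knockouts, since HEK293 cells express other β4-galactosyltransferases. Sanger sequencing across the cut site will help separate that from incomplete editing.

Order today, screen all twelve by day five and repeat the best three by day eight, which leaves time to make slides.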